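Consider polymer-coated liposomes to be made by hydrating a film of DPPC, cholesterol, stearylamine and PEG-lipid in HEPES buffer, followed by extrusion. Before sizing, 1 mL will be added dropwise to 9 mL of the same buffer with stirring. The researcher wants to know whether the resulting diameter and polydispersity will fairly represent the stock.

Begin with the case where addition time matters. Cationic liposomes fed slowly into an anionic polymer such as Eudragit S100 end up larger and less uniform than those added at 250 µL/s.

A volume V delivered at rate q takes time t = V/q, so 1 mL at 10 µL/s takes 100 seconds. Assume that early arrivals turn negative within that interval and bind later, positive ones. Shortening t would then reduce clustering. That step is an assumption, since faster injection might simply mix better.

Either account, however, requires coating to occur as the liquids meet. Here the polymer is PEG-lipid, built into the membrane from the film, and the receiving liquid is the same buffer. No coat forms and no charge reverses, so the first and last liposomes have the same surface whatever the value of t.

What changes is concentration: C = C₀ × 1/(1 + 9) = C₀/10, which does not contain q. Dilute dropwise as planned, and take the readings as representative of the stock.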